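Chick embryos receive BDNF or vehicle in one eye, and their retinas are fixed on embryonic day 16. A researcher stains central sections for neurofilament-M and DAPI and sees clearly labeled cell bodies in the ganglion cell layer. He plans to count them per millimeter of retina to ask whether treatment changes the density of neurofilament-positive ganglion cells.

The usual approach is to count neurofilament-M-positive cells as ganglion cells, and it fails when precursors of other neurons carry the same label.

**1. When does that happen, and does it apply here?**

It happens in central chick retina at about days 3–6, and later in the periphery. Precursors of every neuronal class then express neurofilament-M transiently, and some migrate to the vitreal side. Early central tissue calls for counting Islet1-positive, Prox1-negative cells, with cholinergic amacrine cells excluded on day 6 or when development is accelerated.

These sections, however, are central and come from day 16. By about day 8, central labeling has narrowed to ganglion, horizontal and bullwhip cells and the fiber layers. Horizontal and bullwhip cell bodies lie in the inner nuclear layer, outside the region being scored. His plan is sound and needs no additional antibody.

**2. How should he carry out the count?**

He should match embryos by stage and use sections of equal thickness, taken at a consistent distance and direction from the optic nerve head. After coding the slides to hide treatment, he should collect thin confocal planes with identical settings. He then counts each ganglion cell layer nucleus surrounded by labeled cytoplasm, ignoring axon bundles and skipping adjacent sections so that no cell is scored twice. Finally, he divides by the length of retina examined, averages the sections for each embryo and compares groups with embryos as the replicates.

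**3. What can he conclude?**

He can report whether BDNF changes the density of neurofilament-positive ganglion cells in central retina at this age. As with any section count, he should check that nuclear size is similar between groups, because larger nuclei appear in more sections. The result describes labeled cells in the sampled region and does not give a total for the whole eye.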